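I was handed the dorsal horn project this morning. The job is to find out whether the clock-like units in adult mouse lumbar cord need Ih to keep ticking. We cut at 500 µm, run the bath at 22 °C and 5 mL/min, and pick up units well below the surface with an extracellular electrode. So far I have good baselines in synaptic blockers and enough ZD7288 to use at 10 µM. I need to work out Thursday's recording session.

These spike counts come from buried cells, which the drug reaches well after it fills the chamber. Almost complete block can take 70–90 minutes here, so at 20 minutes I could mislabel dependent units as resistant. I'll apply it for 90 minutes and compare the last five with control. A flat rate won't tell me block is finished, since cells can fire through partial block. That timing is thinly supported, so first I'll clamp a few equally deep neurons at our temperature and flow, follow Ih itself, and adopt the time when its block plateaus near completion.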